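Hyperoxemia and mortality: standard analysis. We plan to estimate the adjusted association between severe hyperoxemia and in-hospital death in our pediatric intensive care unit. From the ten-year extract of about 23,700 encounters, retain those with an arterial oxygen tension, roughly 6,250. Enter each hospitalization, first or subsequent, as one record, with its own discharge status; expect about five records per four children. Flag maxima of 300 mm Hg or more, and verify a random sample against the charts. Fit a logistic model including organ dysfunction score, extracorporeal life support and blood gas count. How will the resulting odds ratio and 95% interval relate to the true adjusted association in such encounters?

The odds ratio should estimate the adjusted association well, and the interval should have close to 95% coverage. Repeat admissions of a child are not fully independent, but there are only about 1.25 records per child, each with its own exposure and outcome. Such clustering mainly affects precision, and counting every hospitalization suits a question about encounters. Even a within-child correlation of 0.2 would inflate the variance by roughly 5–10%, allowing for some frequent returners, and widen the interval by only a few percent. Standard errors clustered by child would be nearly identical. Report the result as the adjusted association between severe hyperoxemia and death among encounters with an arterial gas.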